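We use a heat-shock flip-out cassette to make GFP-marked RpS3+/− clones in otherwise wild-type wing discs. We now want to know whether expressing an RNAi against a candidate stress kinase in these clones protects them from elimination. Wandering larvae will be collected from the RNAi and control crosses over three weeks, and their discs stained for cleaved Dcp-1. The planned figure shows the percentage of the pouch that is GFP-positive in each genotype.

Compare coverage within one sex. Minute cells cover substantially less of the pouch in males than in females, while apoptosis at clone borders shows no detectable sex difference.

1. **Sex every larva before dissection.** Look for the testes, which appear as large, clear ovals in the posterior fat body. Use one sex throughout or analyse each separately. Pooled mean coverage is pM + (1 − p)F, where p is the male fraction and M and F are the male and female means. The two distributions can barely overlap, so a female-rich RNAi sample can look rescued even if the RNAi does nothing.

2. **Put same-sex controls in every heat shock.** Coverage shifts between batches even within one sex, so last week's control will not serve.

3. **Image the full depth of the pouch.** Dying cells tend to lie basally, and a shallow stack misses them.

4. **Divide GFP-positive pouch area by total pouch area.** Compare each RNAi group with controls of its own sex and batch.

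5. **Score death separately.** Find the Dcp-1-positive fraction of loser cells within about two cell diameters (8 µm) of winners, and then in clone centres. Area reflects growth as well as death, so it cannot establish protection by itself.

6. **Read the two results together.** Higher coverage with less border death supports protection. Changed coverage with unchanged border death suggests a growth effect. Border death can also fall without any gain in coverage.

7. **If you doubt the induction, test neutral clones and an autosomal hs-FLP.** Expect the sex gap to vanish in neutral clones and persist with autosomal FLP, which argues against X-linked FLP dosage.

The evidence comes from one laboratory, so measure the gap yourself using brothers and sisters from one vial. Its mechanism is unknown, and it should not be reported as stronger competition in males.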